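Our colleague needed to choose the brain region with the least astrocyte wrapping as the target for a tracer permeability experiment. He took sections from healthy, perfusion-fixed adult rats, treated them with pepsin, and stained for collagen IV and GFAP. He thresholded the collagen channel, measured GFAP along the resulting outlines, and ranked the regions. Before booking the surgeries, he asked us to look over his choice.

This ranking could send the tracer experiment to a well-wrapped region. In such tissue, segments with the heaviest GFAP often lack collagen IV staining despite pepsin, so his outlines tend to exclude them. The resulting underestimate is unmeasured and may vary regionally.

We advised labeling vessels independently and reranking by GFAP-contacted surface divided by total surface. He should first verify that the label continues through GFAP-dense stretches and that GFAP matches conventionally fixed controls, since in mice tomato lectin can label incompletely and fluorescent gelatin can shrink GFAP-positive area.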